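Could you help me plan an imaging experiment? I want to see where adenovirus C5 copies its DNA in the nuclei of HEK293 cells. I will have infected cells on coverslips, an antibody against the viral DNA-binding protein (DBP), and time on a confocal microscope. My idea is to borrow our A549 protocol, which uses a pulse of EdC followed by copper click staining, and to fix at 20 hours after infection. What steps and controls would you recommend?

Change the label before you start. In HEK293 cells, as in the other E1-complementing line HER911, EdC gives no useful signal from adenoviral DNA even while that DNA is replicating. Its success in A549 does not carry over. Use 5-vinyl-2′-deoxyuridine (VdU), and detect it with acridine orange–6-methyl-tetrazine (AO-6MT).

Be sure to obtain that particular dye. AO-6MT intercalates into DNA and reveals the incorporated VdU, whereas the conventional tetrazines XFD488-6MT and 5-TAMRA-6MT fail at this job.

1. Set aside an infected coverslip that will receive no VdU. Take it through all the staining steps so that it shows how much background the dye gives.
2. At 16 hours after infection, add VdU to the other coverslips at 50 µM.
3. At 20 hours, fix and permeabilize the cells. Fixation comes before the dye because prolonged AO-6MT treatment stalls replication in living cells that carry VdU.
4. Immunostain DBP to mark the replication compartments independently of the DNA label. Choose a secondary antibody that your microscope can separate from acridine orange, and leave out GFP markers, since their spectrum overlaps with the dye's.
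5. Prepare fresh 50 µM AO-6MT in PBS and stain for 4 hours at 37°C. This takes twice as long as copper click, so book the microscope accordingly.
6. Wash, mount, and image all the coverslips with the same settings.
7. Look within the DBP compartments for AO-6MT fluorescence above that of the control without VdU. This shows where viral DNA made during the pulse is located.

You can go on using your existing protocol for replication-competent adenovirus in A549 cells. For the HEK293 experiment, skip the EdC pilot and order VdU and AO-6MT together.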